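Every step between an activity and its signal is another chance to miss that activity. Take kidney cells in a perfused chip. We watch the outflow for an injury protein, KIM-1, but cells have to make it and shed it. Some compounds kill without raising it, possibly by suppressing the shedding.

Or take T cells screened for multiplying against a tumour. Some that can kill it never measurably multiply, perhaps for want of additional stimulation. Both assays return a negative when only their extra requirement has failed.

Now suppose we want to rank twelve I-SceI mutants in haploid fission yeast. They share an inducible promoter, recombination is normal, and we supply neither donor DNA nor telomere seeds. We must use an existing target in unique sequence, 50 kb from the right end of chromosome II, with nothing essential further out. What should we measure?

Many of you will say survival. But then you need the cut cell to die, just as those assays needed shedding or division. And here it lives. It does without the tip, degradation continues for about 19 kb, and a repeat recombines to bring in a new end. With survival near 100%, your best mutant would look like your worst.

Since we can't move to an internal site, we should measure what the cut removes. Put a marker distal to the target. Induce without selecting for it, recover colonies on noninducing medium, and replica-plate. Rank by marker loss above uninduced background, using PCR to exclude silencing. If the mutants all approach complete loss, shorten the induction. This ranking follows from the mechanism but still needs validating, so compare several mutants by Southern blot during the first hours of cutting.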